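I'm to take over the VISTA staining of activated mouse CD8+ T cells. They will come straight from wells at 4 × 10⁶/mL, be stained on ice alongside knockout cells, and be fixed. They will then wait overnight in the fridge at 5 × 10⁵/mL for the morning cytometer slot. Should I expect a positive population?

Fixation can raise background, but the identically treated knockouts will show me how much.

What gives me pause is the long wait under new conditions. Cells can adjust their surface proteins to their surroundings, so that a measurement ends up describing the wait. These cells do lose VISTA within a day when cultured below about 3 × 10⁶/mL, though dense cultures hold it for at least three days. I could easily misread that as downregulation after activation.

However, that response, whatever its mechanism, needs living cells. Mine will be stained and fixed before their dilute night begins. I expect wild-type staining above the knockout background, reflecting the dense culture they came from. I'll store the tubes in the dark and run them as planned.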